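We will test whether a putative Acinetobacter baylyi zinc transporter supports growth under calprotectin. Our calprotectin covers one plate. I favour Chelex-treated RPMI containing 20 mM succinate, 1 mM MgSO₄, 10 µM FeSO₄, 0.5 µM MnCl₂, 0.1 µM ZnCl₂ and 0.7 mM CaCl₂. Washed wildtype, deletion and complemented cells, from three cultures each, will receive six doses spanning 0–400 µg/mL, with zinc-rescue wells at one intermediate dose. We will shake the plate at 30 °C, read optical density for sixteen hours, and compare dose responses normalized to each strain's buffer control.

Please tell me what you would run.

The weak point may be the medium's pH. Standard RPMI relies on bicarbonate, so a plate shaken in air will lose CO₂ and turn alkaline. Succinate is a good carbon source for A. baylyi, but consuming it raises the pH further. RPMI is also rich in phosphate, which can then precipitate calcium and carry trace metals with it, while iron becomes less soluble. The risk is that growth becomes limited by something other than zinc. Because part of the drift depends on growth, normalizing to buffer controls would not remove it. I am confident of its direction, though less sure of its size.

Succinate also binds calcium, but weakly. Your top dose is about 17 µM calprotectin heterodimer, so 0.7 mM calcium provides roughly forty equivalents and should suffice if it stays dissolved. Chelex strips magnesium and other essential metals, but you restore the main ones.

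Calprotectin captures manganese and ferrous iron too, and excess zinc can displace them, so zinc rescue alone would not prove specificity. With only one plate, I also need to ask whether a real transporter could give no visible difference. It could if the wildtype were starved of something else. The medium contains 0.5 µM manganese against up to 17 µM binding capacity, so even modest doses may suppress every strain regardless of how well it imports zinc. Overlapping curves would then say little about the gene. Supplying more manganese than the protein can hold should prevent this, and its other metal site would still bind zinc.

I would therefore put 25 µM MnCl₂ throughout the dose series, buffer controls and rescue wells, keeping the basal zinc at 0.1 µM. To limit pH drift, use HEPES-buffered RPMI without bicarbonate. This assay does not behave alike in every laboratory, so confirm in a protein-free run that wildtype and the other strains grow in the revised medium. Then commit the calprotectin, and read greater sensitivity in the deletion, corrected by complementation and zinc, as support for zinc uptake.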